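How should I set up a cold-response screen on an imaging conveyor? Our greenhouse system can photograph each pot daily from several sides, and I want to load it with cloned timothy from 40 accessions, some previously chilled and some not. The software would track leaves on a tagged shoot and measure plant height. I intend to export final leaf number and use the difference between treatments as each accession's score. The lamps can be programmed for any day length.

Make the date of head emergence your main output. However accurately the cameras count, final leaf number in most greenhouse timothy clones changes very little with chilling, even where cold almost halves the time to heading or is essential for it. Your proposed score would put responsive accessions near zero. Height is no substitute, because unchilled northern plants often extend stems that carry no head.

1. Divide each accession among the treatments while the plants are vegetative, and add known northern and southern accessions as references.

2. Give 2, 10, 12 or 15 weeks at 6/4 °C in 8 h days. Hold unchilled pots at 20/15 °C in 12 h days. Start the longest treatment first so that every pot joins the conveyor on the same date.

3. Program 16 h days at 20/15 °C. This setting separates accessions best of the three usual choices, since even chilled plants fail to flower at 12 h and a 20 h day can conceal a need for cold.

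4. Image for about 100 days, and take from the photographs the first date on which each plant shows a head. Export plants without heads as a separate category, with no invented heading date.

5. Inspect the pots by hand and score main and side tillers as vegetative, elongating or generative.

6. Repeat the whole run. Heading can swing from none to every main tiller between runs at a nominal 16 h, possibly through differences in warmth and daylight. Retest any accession that never heads at 20 h, and apply that result to 20 h only.

Finally, enter each accession in your database with its photoperiod. Mark it cold-requiring if only chilled pots head, facultative if chilling makes heading earlier or more frequent, and unresponsive if unchilled pots head just as quickly and completely in repeated runs.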